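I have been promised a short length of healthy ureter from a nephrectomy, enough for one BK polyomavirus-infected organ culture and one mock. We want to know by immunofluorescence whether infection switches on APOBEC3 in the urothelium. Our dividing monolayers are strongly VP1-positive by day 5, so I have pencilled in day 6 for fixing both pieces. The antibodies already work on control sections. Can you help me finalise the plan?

APOBEC3 staining in intact urothelium arises late, as damaged infected cells are extruded, and mostly in their virus-negative neighbours. Day 6 would probably look falsely negative, and even day 14 can show widespread VP1 with almost no APOBEC3. Fix both pieces at about day 21, when infected cells are still plentiful. Co-label VP1 and APOBEC3, and score the cells surrounding extrusion sites separately against mock. Evidence for the exact day is thin, so confirm nuclear inclusions and extrusion before believing a negative. If they are missing, culture the next donor longer, provided mocks stay healthy.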